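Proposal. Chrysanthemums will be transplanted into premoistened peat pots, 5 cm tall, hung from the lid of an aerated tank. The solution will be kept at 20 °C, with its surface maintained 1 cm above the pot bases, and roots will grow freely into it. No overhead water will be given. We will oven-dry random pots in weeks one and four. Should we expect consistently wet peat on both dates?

Review. With porous containers hung at a reservoir, I first ask how liquid gets in. If it must climb between trailing fibres, wetness depends on whether those fibres happen to cling. That is why peat suspended 1–2 cm clear of a solution can start dry, then exceed 70% water by volume where three or more roots unite.

Such a split needs an air gap, and these pots stand a centimetre deep in solution. Each is supplied directly from the first day, whatever its roots do. Even the top of the peat is only 4 cm above the liquid, corresponding to about 0.4 kPa of suction, at which peat remains very wet.

Yes, expect peat close to saturation at both harvests. Sample at random as proposed, and report a mean and standard deviation for each date.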